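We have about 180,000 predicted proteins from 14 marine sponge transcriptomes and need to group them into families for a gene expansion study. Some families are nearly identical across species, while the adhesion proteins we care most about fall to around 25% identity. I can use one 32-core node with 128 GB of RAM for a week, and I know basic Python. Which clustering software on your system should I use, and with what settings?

I'd use OrthoFinder, which combines similarity searching, MCL clustering and gene trees. I can't see what your node has installed, but it's available through Bioconda, and this job should fit within your week.

1. Keep the longest protein per gene, with one FASTA per species, because isoforms masquerade as expansions. Check completeness with BUSCO and screen out microbial symbiont sequences.

2. Run `orthofinder -f proteomes -S diamond_ultra_sens -t 32 -a 4 -I 1.5`. The sensitive search matters at 25% identity.

3. Compare inflation values of 1.2 and 2.0, reusing the searches with `-b`. Lower values give broader families. Choose the setting that keeps known families together without mixing unrelated ones.

4. Check the adhesion proteins with InterProScan, since shared EGF, Ig or fibronectin repeats can join unrelated proteins. Recover missed members with HMMER profiles built from your own alignments, starting at an E-value of 1e-5, then confirm them with domain trees.

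5. Use the hierarchical orthogroup counts and a dated species tree in CAFE 5 to test for expansions.

MMseqs2 searching at `-s 7.5` followed by MCL is a good alternative if you want broader superfamilies.

Treat transcriptome counts as provisional: unexpressed genes look like losses, and fragments of long adhesion proteins look like duplicates. Check that supposed paralogues overlap in the alignment and differ more than alleles would.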